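Living cells react to being prepared, and we easily mistake the reaction for their nature. Human pancreatic slices tested on the day they're cut give a weaker insulin response than rested slices, probably from temporary stress. Time since handling thus becomes a hidden variable, making later samples look better.

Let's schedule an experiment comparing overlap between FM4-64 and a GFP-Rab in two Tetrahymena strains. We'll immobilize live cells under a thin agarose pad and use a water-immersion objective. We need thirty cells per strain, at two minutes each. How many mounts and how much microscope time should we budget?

One mount each means up to an hour of confinement, so we have that hidden variable too. But cutting ends and confinement continues, so resting won't help. Dye gathering in Rab-free structures would depress late scores and could blur a strain difference.

Immobilized Tetrahymena can form apparent multivesicular phagosomes that accumulate FM4-64, possibly through stress. They increase with time under the coverslip, especially in polyethylene oxide, and their frequency under agarose needs checking. Run a pilot to find the usable lifetime and rejection rate. If a mount would yield five acceptable cells, budget six per strain, adding mounting and screening time to your two hours. Inspect the dye channel with GFP hidden, and let only cells with few or none of these bodies count towards your thirty.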